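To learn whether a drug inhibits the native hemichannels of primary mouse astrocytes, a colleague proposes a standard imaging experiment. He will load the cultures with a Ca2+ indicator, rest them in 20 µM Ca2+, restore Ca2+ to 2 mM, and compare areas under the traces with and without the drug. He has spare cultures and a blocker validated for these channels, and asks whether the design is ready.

The design needs a pilot to choose the starting Ca2+. He has picked 20 µM because low Ca2+ opens hemichannels, but more opening need not give a more informative area.

In HaCaT keratinocytes overexpressing Cx26, add-back from 60 µM produces a rapid spike followed by a broad wave, whereas a 20 µM start abolishes the wave and makes the assay much less sensitive. Whether astrocytes with native channels behave this way has not been established. If they do, he could mistake a weak response for low channel activity, or overlook an effective drug.

He should proceed as follows.

1. Divide replicate cultures among four groups, using 20 and 60 µM Ca2+, each with and without the validated blocker.
2. Equilibrate them for 15 minutes at room temperature and acquire a baseline.
3. Deliver 2 µL of 1 M CaCl2 into 1 mL of bath, beside the cells being imaged, and record for ten minutes.
4. Inspect the unblocked traces for a delayed wave. In the keratinocytes it peaks at 2–3 minutes.
5. Calculate baseline-subtracted areas. If an inhibitor drives traces below baseline, those areas cannot be used.
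6. At each starting level, subtract the mean blocked area from the mean unblocked area, and compare that gap with the variation among replicates.

This pilot shows whether the lower start costs sensitivity, without telling him why. Its outcome settles the protocol. If neither level gives both a wave and a clear gap, he should check connexin expression and try a higher start. If the wave survives at 20 µM and the gap is clear and at least as large as at 60 µM, he can keep his original buffer. If the wave or the gap suffers at 20 µM while 60 µM gives both, he should test the drug from 60 µM.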